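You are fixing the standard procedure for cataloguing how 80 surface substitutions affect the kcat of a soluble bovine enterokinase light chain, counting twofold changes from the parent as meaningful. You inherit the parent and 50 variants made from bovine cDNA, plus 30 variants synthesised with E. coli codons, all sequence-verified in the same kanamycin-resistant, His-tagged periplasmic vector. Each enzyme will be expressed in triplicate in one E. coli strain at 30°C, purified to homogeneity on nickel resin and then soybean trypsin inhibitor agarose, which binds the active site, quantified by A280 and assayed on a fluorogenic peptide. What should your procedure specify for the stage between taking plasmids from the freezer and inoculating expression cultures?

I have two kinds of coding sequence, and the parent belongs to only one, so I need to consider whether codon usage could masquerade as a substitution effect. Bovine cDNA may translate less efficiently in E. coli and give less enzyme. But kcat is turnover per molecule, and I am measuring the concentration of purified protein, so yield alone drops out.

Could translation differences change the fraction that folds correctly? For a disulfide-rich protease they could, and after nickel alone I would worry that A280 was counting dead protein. On the inhibitor column, a molecule stays behind if its binding cleft grips the immobilised protein through the washes. It never has to turn over my peptide. Grossly misfolded chains should flow through, but a subtly impaired one could bind, elute and contribute its full absorbance. So I cannot assume that the two kinds of gene deliver equally active enzyme, however clean the preparations look.

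How much difference remains is beyond what I can work out. What has been found experimentally for this protease is that recoding can shift apparent kcat severalfold, up or down, even after affinity purification. Support for that is slender, and folding is an inferred explanation; a side-by-side preparation of the parent from each gene would show whether it happens here. Still, a shift of that size would cross my twofold threshold in all three replicates.

To avoid that risk, I will first remake the 30 synthetic variants in the bovine cDNA background, altering only the intended codon, and confirm their sequences. All 81 matched plasmids will then be freshly transformed, with three separate colonies each seeding identical kanamycin starters.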